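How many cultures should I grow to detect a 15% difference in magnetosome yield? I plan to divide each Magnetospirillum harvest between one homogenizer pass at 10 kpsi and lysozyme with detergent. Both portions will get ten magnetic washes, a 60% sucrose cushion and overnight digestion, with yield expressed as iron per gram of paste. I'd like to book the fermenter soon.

Most people would worry first about variation between cultures, but splitting each harvest takes care of that. I'm more concerned that your outcome is a bulk quantity labelled as a single product. Other contributors push such a quantity upwards, and replication only makes the inflated value more precise. Cell physiologists meet this when they infer glycolytic capacity from acid output. Even sugar-starved cells give a signal, probably from overestimated acidification or some unidentified acid.

Your counterpart is probably iron inside unlysed bacteria. They can stay with the product through all ten washes and the cushion, and as little as 25–45% of their iron may be magnetite. Opened cells shed the rest during washing, so the less effective method can seem to win in every replicate.

Expect around 90% lysis with lysozyme and 96% with the homogenizer. If cells are recovered as efficiently as free magnetosomes, those imply overestimates of about 25–45% and 9–17%. These are only calculations, but the gap could exceed the effect you want to detect.

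Book a pilot first. Measure the unlysed fraction, u, by counting cells with a permeant DNA stain before and after disruption. Calculate the possible fractional excess as ku/[f(1 − u)], letting relative cell recovery, k, run from 0 to 1 and magnetite's share, f, from 0.25 to 0.45. Don't credit differences within that range. Look for cells by electron microscopy, add further disruption and purification if they remain, and set your replicate number from the scatter of paired, cell-free preparations.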